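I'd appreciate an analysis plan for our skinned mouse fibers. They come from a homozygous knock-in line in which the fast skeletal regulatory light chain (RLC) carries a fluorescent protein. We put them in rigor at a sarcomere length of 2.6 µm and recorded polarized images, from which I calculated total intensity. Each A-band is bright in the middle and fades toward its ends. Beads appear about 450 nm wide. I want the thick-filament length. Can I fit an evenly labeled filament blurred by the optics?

Yes, that model suits your fibers. Extra label near the filament center is a concern when RLC is partially exchanged into muscle in rigor, probably because incoming protein reaches sites outside overlap more easily. Even there, reports are mixed and the bias needs checking in each preparation. Your label is genetically encoded and was built into the filaments in the living animal. Putting the fibers in rigor afterward does not change where it sits.

1. Choose straight regions with well-aligned sarcomeres and no saturated pixels. Misaligned myofibrils make the A-band look longer.

2. Subtract background, correct for uneven illumination and average across a narrow strip to obtain an axial profile. Confirm the pixel size with a stage micrometer.

3. Derive the point spread function (PSF) from subresolution beads imaged with the same optics and at a similar depth. Scale it to unit area.

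4. Define the density ρ(x) as 1 wherever the distance from the M-line lies between b/2 and L/2, and as 0 elsewhere. Here L is filament length and b is bare-zone width. Fix b near 0.16 µm, since your resolution will constrain it poorly.

5. Fit I(x) = A·[PSF ⊗ ρ](x) + B, where ⊗ denotes convolution. Let the amplitude A, offset B, center position and L vary, starting L near 1.6 µm.

6. Inspect the residuals as you would for any fit. Blur alone dims the ends and largely fills in the bare zone, so the appearance you describe is expected.

7. Repeat across fibers and animals, and vary the PSF width within its measurement error to see how much L moves.

Report L with its uncertainty, treating animals as the independent replicates. You have no reason to add separate densities for each zone.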